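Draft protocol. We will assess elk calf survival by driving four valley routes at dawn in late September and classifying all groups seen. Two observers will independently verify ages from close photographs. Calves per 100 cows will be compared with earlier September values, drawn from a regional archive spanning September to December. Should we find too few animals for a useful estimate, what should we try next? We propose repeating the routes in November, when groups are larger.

Comments. Most reviewers would worry about mistaking large calves for cows, but independent checks of close photographs address that.

My concern is that the fallback works by letting different animals come into view. Whenever a sample gains members unlike the old ones, its average moves even though the population may not. Tissue engineers meet this in pig gut scaffolds, where blood vessel cells fare better on smooth regions than wrinkled ones. Testing two detergents on different regions can reverse their ranking.

Here, each month may offer a different portion of the herd. In caribou, observed calf:cow ratios can increase over autumn while calves are dying, possibly because mothers are the last to enter conspicuous groups. For elk this is only a suspicion, but it could make a poor year look adequate. November cannot be presumed to understate survival, so amend the fallback as follows.

1. Add survey days within the September window first.
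2. Before using November counts, fit the archived ratios against day of year and year, with a random intercept for herd. Treat growing and declining periods separately, and confirm that dates have not simply drifted with year.
3. Subtract the fitted daily slope times the days elapsed since the September reference date.
4. Recalculate at both confidence limits, even for a nonsignificant slope, and include sampling error. Claim a survival change only if it withstands both.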